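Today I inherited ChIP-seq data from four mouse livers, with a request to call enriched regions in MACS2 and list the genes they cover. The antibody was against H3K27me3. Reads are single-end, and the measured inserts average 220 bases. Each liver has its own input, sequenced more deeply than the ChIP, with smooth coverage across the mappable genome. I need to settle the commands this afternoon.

Is there any reason to hesitate over these inputs? With transcription factors, a sparse or uneven control can underestimate the ChIP background and make weak bumps significant. A run without the control is a useful comparison there, because a narrow peak occupies little of the surrounding 10 kb that MACS2 then uses as background.

But this is H3K27me3, which spreads over domains often tens of kilobases long. The ChIP's own neighborhood contains real signal, so using it as background would erase much of what I am looking for. Gaining regions with input is expected, and these deep, smooth inputs give me no reason to fear holes in the background estimate. I will use them as usual.

1. I will check alignment quality and duplication, and filter ChIP and input reads in the same way.
2. I will pair each liver with its own input and run `macs2 callpeak -t chip.bam -c input.bam -f BAM -g mm --broad --broad-cutoff 0.1 -q 0.05 --nomodel --extsize 220 -n liver1`. The extension matches the measured inserts, and broad mode links nearby enriched stretches.
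3. I will remove blacklisted regions, using the list for the assembly the reads were aligned to.
4. I will compare the four animals by the bases their domains cover. Counts alone would mislead me, because one domain can be split into several calls.
5. I will view ChIP and input tracks together. The Hox clusters should be broadly covered, while a highly expressed liver gene such as Alb should carry little of the mark.
6. I will list the genes whose promoters or bodies overlap reproducible domains, and state the overlap rule I used.

The group will get the domains, the gene list, the counts for each animal, and the settings, which will be identical for all four.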